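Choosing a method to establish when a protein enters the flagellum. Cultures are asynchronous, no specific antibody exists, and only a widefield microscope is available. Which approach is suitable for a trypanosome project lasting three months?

I'd tag the protein endogenously with mNeonGreen and use the asynchronous culture as its own time course. Kinetoplast and nucleus counts, together with new flagellum length, put cells in order, and widefield is ample. Avoid slow-maturing fluorophores such as original mScarlet, which can make an early protein look late.

- In weeks 1 to 4, tag each terminus separately in procyclics by PCR with pPOT, then check integration and growth. Look at TrypTag first to see which end works.
- In weeks 5 to 8, fix log-phase cells briefly in formaldehyde and stain with DAPI and an axonemal marker such as mAb25. Image 100 to 200 biflagellate cells in each of three cultures, including late 1K1N cells, where the new flagellum first appears.
- In weeks 9 to 12, plot each line's background-subtracted signal per micron against new flagellum length, normalised to the old flagellum in the same cell.

Signal in the shortest flagella with both fusions supports entry from the start of assembly, while a delayed rise suggests later recruitment. C-terminal tagging can make a late protein look early, possibly by replacing the regulatory 3′ UTR, so suspect this if only the N-terminal fusion is delayed. With only one working line, report the timing as that fusion's. Compare detergent-extracted cytoskeletons with whole cells to distinguish incorporation from mere presence.

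If fluorescence is too weak, use tandem Ty or HA tags with an anti-tag antibody. A HaloTag pulse-chase is better if you need to distinguish old protein from new, but takes more optimisation.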